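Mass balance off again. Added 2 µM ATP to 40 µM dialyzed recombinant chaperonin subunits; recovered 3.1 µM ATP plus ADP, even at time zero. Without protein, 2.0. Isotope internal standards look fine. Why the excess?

The extra 1.1 µM is most likely nucleotide that copurified with the chaperonin. Against 40 µM subunits, that is under 3% site occupancy, which can easily survive dialysis and is then released on extraction. It also explains why the excess is there at time zero.

Extract 20, 40 and 80 µM protein without added ATP, alongside the final dialysis buffer. You should see about 0.55, 1.1 and 2.2 µM ATP plus ADP, probably mostly ADP. If the buffer contains a similar concentration, dialysis was incomplete or the buffer is contaminated, so desalt into fresh buffer. If protein alone is blank, check ADP calibration and its separation from ATP, since hydrolysis before the quench could expose an ADP overestimate that your ATP-only control misses.

If confirmed, measure that baseline for each prep and include it in the starting total. It's over half your added ATP, so it matters for the kinetics, especially if you count ADP as product. Labeled ATP, distinct in mass from your internal standards, lets you follow only what you added. If you need emptier protein, try dialysis against EDTA followed by ion exchange or gel filtration, then restore magnesium and check assembly and activity.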